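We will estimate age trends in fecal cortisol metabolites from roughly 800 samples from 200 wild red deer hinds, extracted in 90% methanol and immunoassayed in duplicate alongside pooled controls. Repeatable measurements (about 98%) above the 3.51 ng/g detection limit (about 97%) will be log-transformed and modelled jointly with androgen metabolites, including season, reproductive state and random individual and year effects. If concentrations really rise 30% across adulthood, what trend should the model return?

I'll start with what the methanol does besides dissolving steroids. It also extracts pigments and lipids, and any carried into the assay can weaken antibody binding. Dilution in buffer normally makes these effects small, and a constant proportional loss in extraction or on tube walls changes only the intercept on a log scale. Water and fibre in the pellets could vary with tooth wear, which pooled controls wouldn't reveal, but erasing the trend would take a roughly 23% fall in measured yield in old hinds within the same season. I see no reason to expect that much.

Next I think about the time pellets spend in the bag and freezer. Fecal bacteria keep transforming steroids until frozen, and a hind's early samples may be stored longest. However, collection delays are unlikely to track age, frozen metabolites are fairly stable, and year effects should absorb much of any shared storage drift when each year includes mixed ages. I expect mostly added scatter.

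Then there is the filtering. Losing 2% for poor duplicates should matter little, but dropping the lowest 3% preferentially removes low values from young hinds and flattens the slope. If those values are the tail of a normal distribution of log concentrations, I get a rough attenuation of 14%, turning a 30% rise into about 25%. If they are mainly failed extractions unrelated to age, the attenuation is smaller. Neither case hides the trend.

So, with androgen metabolites fitted as a second response, I expect a positive cortisol metabolite trend close to the true one, probably slightly shallower. The true change is ln(1.30), or 0.26 natural log units across adulthood, and the model should return roughly 0.23 to 0.26, a rise of about 25 to 30%, give or take sampling error.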